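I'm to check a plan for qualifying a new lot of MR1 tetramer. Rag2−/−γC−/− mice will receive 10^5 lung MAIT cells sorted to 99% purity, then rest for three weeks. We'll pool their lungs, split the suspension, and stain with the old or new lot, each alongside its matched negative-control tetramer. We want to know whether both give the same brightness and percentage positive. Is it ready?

Nonspecific staining is the obvious worry, and the control tetramers will reveal it. I also notice a slightly impure population being left to proliferate, which can turn a negligible minority into a substantial one. Conventional T cells may well reach a tenth or so of these grafts.

If we were assigning a biological effect to MAIT cells, I'd add anti-CD4 and anti-CD8 on day 2 and day 5 or 6. That clears the contaminants and, though no one knows how, largely spares eventual MAIT frequency and all three subsets.

To mislead us here, though, contamination would have to differ between the things compared. Both lots will stain the same suspension, so whatever has grown will be equally represented in each tube. It can't create a difference between lots. I'll approve the transfer as planned, with sorting alone and no antibody course.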